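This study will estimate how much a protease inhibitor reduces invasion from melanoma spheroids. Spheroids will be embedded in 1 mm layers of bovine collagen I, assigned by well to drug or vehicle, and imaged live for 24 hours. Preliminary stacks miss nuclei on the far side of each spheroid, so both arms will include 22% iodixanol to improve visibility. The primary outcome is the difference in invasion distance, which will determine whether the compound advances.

Invasion distance is meaningful only within a solid matrix. Iodixanol reversibly inhibits collagen fibril formation, and 3% can be enough to prevent setting. Premixing it would probably leave both arms liquid, so that settling and spreading on glass could be scored as invasion.

All wells will therefore be cast without iodixanol and incubated at 37°C for 30–60 minutes. Only gels that hold when tilted will be randomized. These will receive isotonic 22% iodixanol medium, with two or three exchanges and about an hour to equilibrate before time zero. That concentration will be maintained throughout acquisition.

Because soaking is not established as harmless to formed fibrils, a cell-free pilot will compare untreated, soaked and premixed collagen by tilting or rheometry. Turbidity will not be a criterion, since index matching lowers it. The study will proceed only if soaked gels last 24 hours and cells subsequently prove viable and able to spread.

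We will report the difference in mean invasion distance with a confidence interval, using wells as replicates. Collapsed gels will be excluded and counted by arm.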